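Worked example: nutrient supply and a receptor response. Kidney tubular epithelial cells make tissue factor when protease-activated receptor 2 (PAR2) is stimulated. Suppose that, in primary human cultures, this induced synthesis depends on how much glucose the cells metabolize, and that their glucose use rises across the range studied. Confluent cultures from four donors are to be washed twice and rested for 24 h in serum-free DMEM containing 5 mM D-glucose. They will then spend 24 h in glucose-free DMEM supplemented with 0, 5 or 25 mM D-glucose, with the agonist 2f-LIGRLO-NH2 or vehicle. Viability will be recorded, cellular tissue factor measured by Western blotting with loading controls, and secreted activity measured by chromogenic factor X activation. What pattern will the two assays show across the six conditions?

The six conditions share donors, washing and a rest in 5 mM glucose, so they begin from the same state. Each agonist culture also has a vehicle partner at the same glucose concentration. The question is whether anything besides glucose metabolism differs enough to alter the induced response.

One difference is osmolarity. Going from 5 to 25 mM glucose adds about 20 mOsm/l to a medium of roughly 320, an increase of about 6%. Vehicle subtraction would remove an additive osmotic effect, although it would not remove one that amplified PAR2 signalling. To explain the trend, however, this small shift would have to rival the stipulated metabolic effect. Strong hypertonic responses generally need much larger increases, and tubular cells regulate their volume well. The step from 0 to 5 mM is osmotically smaller still. A mannitol-matched control could confirm this, but osmolarity is unlikely to change the ordering.

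Another difference is cell condition without glucose. Cell loss could lower secreted activity, while damaged membranes could raise it by exposing phosphatidylserine, and Western loading controls would correct neither. However, tubular cells can oxidize glutamine and other amino acids in DMEM, so extensive death within 24 hours is unlikely, and the viability record would reveal it. Reduced glycosylation may produce a faster-running tissue factor band, which should be included in quantification.

Both assays should therefore show the same broad pattern. The three vehicle conditions should be low and fairly similar. With agonist, cellular tissue factor and secreted factor X-activating activity should be highest at 25 mM, intermediate at 5 mM and lowest at 0 mM, where induction should be weak or absent. The agonist-minus-vehicle difference thus widens with glucose, although the fold changes need not match between assays, because activity also depends on release and membrane environment.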